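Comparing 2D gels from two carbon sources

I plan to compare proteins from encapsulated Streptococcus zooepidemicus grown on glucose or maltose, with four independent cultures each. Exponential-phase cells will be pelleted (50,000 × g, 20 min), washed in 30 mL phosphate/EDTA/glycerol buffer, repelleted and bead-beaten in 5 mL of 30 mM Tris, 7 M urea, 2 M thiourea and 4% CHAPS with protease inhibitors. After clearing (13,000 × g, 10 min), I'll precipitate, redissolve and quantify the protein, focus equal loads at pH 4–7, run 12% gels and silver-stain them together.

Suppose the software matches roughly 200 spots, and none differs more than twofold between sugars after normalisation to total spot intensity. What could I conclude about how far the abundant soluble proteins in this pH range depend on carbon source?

My first thought is that 200 spots is rather few. A streptococcus has roughly 2,000 genes, many encoding acidic proteins, and I would expect a good silver-stained pH 4–7 gel to resolve several hundred spots or more.

That makes me wonder where the capsule goes. It is hyaluronic acid, a very large, viscous polyanion, and exponential-phase cells carry plenty. Hard pelleting collects the cells but does not strip it, and one wash removes only the loose fraction. Bead-beating releases the rest into the extract, where it survives urea and CHAPS, stays soluble at 13,000 × g and is liable to accompany protein through common organic precipitations. It can then hinder redissolution and entry into the strip, and cause streaking during focusing. Traces would be tolerable, but nothing here reliably reduces it to traces.

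Would it affect both sugars equally? Not necessarily, since capsule production can vary with carbon source. Even equal interference would hide differences, because merged spots average their components and smeared proteins never get matched. Normalisation cannot recover either.

I could therefore conclude only that the roughly 200 matchable spots show no change above twofold. They are probably an incomplete, poorly resolved subset, so I could not say that abundant soluble proteins are largely independent of carbon source. I would treat the intact cells with hyaluronidase, wash away the enzyme and fragments before lysis, and compare treated and untreated portions for streaking and spot count before repeating the sugar comparison.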